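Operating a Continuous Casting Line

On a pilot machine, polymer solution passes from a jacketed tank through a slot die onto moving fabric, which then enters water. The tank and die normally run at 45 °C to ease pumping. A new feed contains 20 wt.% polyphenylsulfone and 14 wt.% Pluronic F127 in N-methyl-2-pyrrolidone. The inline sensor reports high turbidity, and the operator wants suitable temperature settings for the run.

The heated feed path is the telling detail. Warmth drives this formulation apart, and its two-phase region extends from 20 °C to the solvent's boiling point, so merely switching off the jacket is also insufficient.

Complete any hot degassing, then cool the sealed feed to approximately −16 °C, using a small sample to estimate the hold. Allow it to recover to 20–25 °C, verify clarity, and run promptly with the tank, lines and die unheated. The feed is metastable but separates slowly. Reduce throughput if pressure is excessive, and watch the sensor for renewed haze.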